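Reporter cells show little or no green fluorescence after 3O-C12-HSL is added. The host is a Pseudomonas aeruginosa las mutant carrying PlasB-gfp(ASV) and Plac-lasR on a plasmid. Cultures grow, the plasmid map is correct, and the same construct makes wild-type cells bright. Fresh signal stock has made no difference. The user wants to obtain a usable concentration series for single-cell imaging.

Look at the genotype first. If lasR is deleted, the cells may lack a receptor, because Plac-lasR can be effectively silent even without LacI. Wild-type brightness is no reassurance, as those cells have native LasR. Treat reporter-carrying ΔlasI and lasR-deleted cells with solvent or 1 µM signal for about six hours. If only ΔlasI responds, adopt it. If the deletion is essential, express lasR from a promoter validated in that host and retest.

If cells are merely dim, examine the timing. A GFP(ASV) half-life of around six hours is possible, making fluorescence slow to level off and slower to disappear. Follow previously uninduced cells for six hours at minimum, and let both low and high doses determine the endpoint.

If the response remains weak, widen the range. Some setups saturate at tens of nanomolar, while others are still climbing at 1 µM. Cover 1 nM to at least 10 µM logarithmically, verify a flat top, and add closely spaced doses around the midpoint.

The evidence is limited and labs disagree, so confirm each diagnosis in your own strain.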